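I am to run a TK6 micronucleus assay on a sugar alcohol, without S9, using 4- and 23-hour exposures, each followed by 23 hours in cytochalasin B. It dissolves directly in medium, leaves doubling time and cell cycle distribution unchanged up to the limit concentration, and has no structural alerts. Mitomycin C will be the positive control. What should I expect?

I will be judging an unfamiliar compound by a fixed deadline, which can turn a late response into an apparent absence. Mouse vaccine screens can lose useful tumour antigens that way, when T cells are counted at the antiviral peak, weeks too soon.

For that to happen, though, my cultures must lag behind those for which the schedule was designed. Oestradiol holds TK6 cells in G1, which is probably why it can need 48 hours of exposure and be missed by one day plus recovery. My compound leaves the cycle alone. Treated cells will pass through mitosis in its presence as often as controls do, so there is no delayed division to wait for.

I expect background counts, given the lack of alerts, and a clear rise with mitomycin C. I will run both arms as written.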